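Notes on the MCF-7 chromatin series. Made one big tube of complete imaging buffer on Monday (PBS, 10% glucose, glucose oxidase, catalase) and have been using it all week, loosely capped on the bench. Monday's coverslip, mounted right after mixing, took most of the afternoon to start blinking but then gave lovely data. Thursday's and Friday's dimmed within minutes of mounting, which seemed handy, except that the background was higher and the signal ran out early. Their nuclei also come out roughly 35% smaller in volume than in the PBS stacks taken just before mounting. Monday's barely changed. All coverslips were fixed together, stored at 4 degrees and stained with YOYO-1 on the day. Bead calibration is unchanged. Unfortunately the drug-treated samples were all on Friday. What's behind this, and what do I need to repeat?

The buffer almost certainly went acidic in the tube, and an abrupt drop in pH can shrink even fixed nuclei by as much as you saw, within minutes. Reaching a similar pH over hours distorts them much less, though the reason is not established.

Glucose oxidase makes gluconic acid as long as it has oxygen, the loose cap kept supplying it, and PBS has little capacity to resist. Monday's coverslip acidified gradually over the afternoon, which is what this blinking method relies on. Thursday's and Friday's went straight into acid, which also explains the rapid dimming, high background and early loss of signal. Exhausted catalase and accumulated peroxide may have added to the poor signal. Refractive index is an unlikely explanation, since Monday's had the same glucose and barely changed.

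To confirm it, measure the old tube's pH against a fresh mix, expecting around 4 or below versus about 7. Then mount one spare untreated coverslip in each, with stacks before and after. If only the old buffer shrinks nuclei, that settles it. If both do, storage of the fixed cells is the next suspect, and you need a fresh fixation.

Repeat all the drug-treated samples with untreated controls alongside, plus anything needed from Thursday. Treatment is confounded with buffer age, and shrinkage of that size could pass for compaction. Rescaling can't be trusted to restore fine structure, and those coverslips shouldn't be reused. Monday's data stand, as do the PBS stacks taken before mounting, which still give a preliminary comparison of nuclear volume. Anything from Tuesday or Wednesday is suspect until you've checked its volume change and blinking onset.

For the repeat, keep glucose and enzymes as separate cold stocks, mix them at Monday's concentrations just before each mounting, and seal consistently. Allow three to five hours on the sample for the pH to settle near 3.7 and isolated flashes to appear. Stagger coverslips at the bench and image each after the same delay, with treated and control samples on the same days in alternating order. Also log starting and final pH on a parallel sample and keep the before and after stacks, rejecting coverslips that shrink by more than a few percent.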